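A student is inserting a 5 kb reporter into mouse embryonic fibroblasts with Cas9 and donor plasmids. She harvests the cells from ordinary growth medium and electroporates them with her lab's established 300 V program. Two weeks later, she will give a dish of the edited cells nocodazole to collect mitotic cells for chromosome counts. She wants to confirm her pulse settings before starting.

**When does nocodazole call for a gentler pulse?**

It does when fibroblasts are arrested overnight before electroporation. A normally suitable 300 V can then kill most of them, so about 250 V is a safer start. Results differ between labs, so check survival in any arrested line.

**Does that apply to her cells?**

It does not. They first meet the drug two weeks after the pulse, so they are untreated in the cuvette.

**What should she do?**

She should use her established 300 V program and check next-day survival as usual.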